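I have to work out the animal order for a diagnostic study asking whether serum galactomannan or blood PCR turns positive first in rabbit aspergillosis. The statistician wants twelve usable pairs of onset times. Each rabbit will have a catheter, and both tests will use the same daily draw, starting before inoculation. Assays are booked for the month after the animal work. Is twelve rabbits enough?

Unequal sampling times won't favor either test, because they share each draw. What bothers me is counting subjects as usable before seeing their first result. Nothing that is already positive can supply a time of turning positive, and a late discovery leaves the sample short.

Some rabbits have persistently high galactomannan without infection, cause unknown. Counting them would falsely make galactomannan look earlier, while removing them might leave me about eight pairs. That assumes a third are affected, which is poorly established, and our colony could have none.

So I'll move the baseline assays ahead of enrollment, and size the order from them. The number to screen is 12/(1 − p), where p is the fraction failing, or 18 on average at one third. I'll update p from the first delivery before buying more. Testing will precede catheter surgery, with a preset cutoff of 0.5 checked against uninfected animals, and I'll replace rabbits confirmed positive on a fresh bleed. Each will also need a negative result within a day before inoculation.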